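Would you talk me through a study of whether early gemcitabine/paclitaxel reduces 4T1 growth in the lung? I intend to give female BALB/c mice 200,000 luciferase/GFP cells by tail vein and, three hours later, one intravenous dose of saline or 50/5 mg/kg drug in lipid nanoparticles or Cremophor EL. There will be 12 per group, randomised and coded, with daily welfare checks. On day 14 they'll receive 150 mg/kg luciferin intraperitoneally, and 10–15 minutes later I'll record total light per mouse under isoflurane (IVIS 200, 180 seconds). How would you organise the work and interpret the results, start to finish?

Three hours after injection, the cells will be lodged in lung vessels, so you are testing prevention of colonisation and early outgrowth. Confirm their luciferase activity, keep the suspension free of clumps, and interleave groups during injection. Give the Cremophor formulation slowly, and set humane endpoints for breathing and weight loss, watching especially closely in the second week.

Tissue absorbs light, so small, deep nodules can be missed. However, attenuation should be similar across these matched white mice, and would need to differ severalfold between groups to mimic a large benefit. That is unlikely, so it mainly limits claims that a mouse is tumour-free. A 180-second exposure could saturate in heavily burdened controls, but you can spot this immediately and take a shorter one. Tumour growing at the injection site could inflate total light, which a chest region will exclude.

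On day 14, image mice supine at a consistent interval after luciferin, then collect the lungs for GFP nodule counts or histology. Compare log photon flux across the three groups, and account for any early deaths. I would expect both treated groups to be dimmer than saline, and that would support reduced lung tumour burden after early treatment. A nanoparticle advantage requires a direct difference from the Cremophor group. Describe mice at background as having no detectable signal, and keep the conclusion to early colonisation, since established metastases were not treated. The design is sound for that question.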